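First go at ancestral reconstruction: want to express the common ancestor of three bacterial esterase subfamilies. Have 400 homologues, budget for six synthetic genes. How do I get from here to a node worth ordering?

Aim for a securely rooted tree, then spend most of your six genes on alternative versions of the target ancestor. The root matters most, because it determines which node that is.

- Clean the set by removing fragments and sequences lacking catalytic residues, then cluster at about 90% identity. Keep perhaps 150 to 250, balanced across subfamilies, plus 10 to 20 outgroup sequences from the closest related families.
- Remove signal peptides and extra domains, align with MAFFT L-INS-i, and check the catalytic residues and loops against a structure. You can trim for tree building, but reconstruct from the full domain alignment.
- Run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Look for support of at least 95 around the target, and check that it survives a different outgroup and aligner.
- Reconstruct with IQ-TREE's ancestral option or PAML. Both assign residues even in insertion columns, so infer gaps separately by parsimony or with GRASP, or your ancestor will be far too long.

I'd be comfortable ordering a node with a mean posterior probability around 0.85 or better, a confidently inferred active site, and an AlphaFold model with an intact core. Below about 0.8, try adding early branching sequences. If the node stays uncertain, the three subfamily ancestors are a safer first project.

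Order the most probable target sequence, an AltAll version (using the second choice wherever its probability exceeds 0.2), and the target from your best alternative tree or alignment. Agreement among these shows that the activity is robust to reconstruction uncertainty. Use the other three genes for the subfamily ancestors, which show where specificity changed.

Have them codon optimised and cloned into a His-tagged pET vector, and express in BL21(DE3) overnight at 18 °C with about 0.2 mM IPTG. Assay with p-nitrophenyl acetate and butyrate alongside a modern enzyme, an empty vector preparation and a buffer blank, since these esters hydrolyse spontaneously. If a protein is insoluble, try an MBP or SUMO fusion before buying another gene.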